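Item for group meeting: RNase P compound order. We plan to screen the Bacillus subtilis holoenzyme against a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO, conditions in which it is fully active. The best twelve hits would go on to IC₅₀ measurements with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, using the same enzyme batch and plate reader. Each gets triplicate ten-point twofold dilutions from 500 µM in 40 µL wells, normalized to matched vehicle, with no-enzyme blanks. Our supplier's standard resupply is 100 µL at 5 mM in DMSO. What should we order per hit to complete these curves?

Is the standard vial enough by volume? A 40 µL well at 500 µM takes 4 µL of 5 mM stock. A twofold series takes about double that, so triplicates need 24 µL. Matching blanks bring it to 48 µL. On that count, 100 µL is enough.

But what else goes into the well? That stock puts the top dose at 10% DMSO. You know the enzyme tolerates this with a minihelix in 100 mM magnesium and 400 mM ammonium acetate. Does that carry over? I would not assume so. DMSO destabilizes RNA pairing and folding, while magnesium and salt support both. The follow-up has a tenth of the magnesium and a quarter of the salt. Its substrate also depends on two strands staying annealed. I see a real risk that 10% DMSO would sharply reduce the usable activity, though I cannot predict by how much.

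Would matched vehicle fix that? It corrects a modest loss, but it cannot restore a signal that has mostly vanished. The blanks handle compound fluorescence, and the shared enzyme batch and reader remove other differences. None of these protects the RNA. With a 5 mM stock, dropping to 1% DMSO would cap your curves at 50 µM.

So what stock do I want? At 50 mM, the top dose carries only 1% DMSO. The curves and blanks consume about 0.24 µmol, before pipetting losses.

I would order about 2 µmol of each hit as dry solid, roughly 1 mg for a molecular weight of 500, and dissolve it in 40 µL of DMSO to give 50 mM. Hold every well at 1% DMSO. Before ordering, run a vehicle titration in the actual follow-up assay to confirm that level is tolerated. When the compounds arrive, check that each stays dissolved in the stock and at 500 µM.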